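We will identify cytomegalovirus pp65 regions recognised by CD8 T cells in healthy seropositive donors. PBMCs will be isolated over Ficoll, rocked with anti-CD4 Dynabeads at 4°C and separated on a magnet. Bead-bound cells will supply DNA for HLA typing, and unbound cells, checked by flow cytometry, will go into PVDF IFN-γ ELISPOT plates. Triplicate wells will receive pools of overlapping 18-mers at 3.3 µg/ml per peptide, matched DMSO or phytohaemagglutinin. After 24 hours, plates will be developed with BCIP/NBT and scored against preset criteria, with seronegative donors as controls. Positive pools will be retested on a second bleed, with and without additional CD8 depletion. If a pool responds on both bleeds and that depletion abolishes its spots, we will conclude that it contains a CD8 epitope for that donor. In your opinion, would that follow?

A spot tells us that a cell released IFN-γ onto the membrane, but it does not identify the cell. So let us imagine a pool with no CD8 epitope and see whether it could pass both tests.

The obvious candidates are leftover CD4 T cells, since 18-mers suit class II presentation. However, flow cytometry checks their removal, and any survivors would remain after CD8 depletion, so their spots should persist. Natural killer cells deserve more thought because some express CD8, and cytomegalovirus reshapes their population. Yet many lack CD8 and would stay behind, making complete loss of a reproducible, pool-specific response an unlikely result. Solvent effects would appear in the matched DMSO wells, while a broadly stimulating peptide contaminant should also affect seronegative donors.

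Could the beads abolish spots by removing antigen-presenting cells? Human monocytes carry some CD4, so the first separation may remove a share of them, but both arms of the comparison have undergone that step. Anti-CD8 beads should largely spare the remaining monocytes and B cells. The phytohaemagglutinin response may fall sharply after double depletion, but we would expect that with few T cells left, and it need not indicate damage.

We also need the 18-mers to be trimmed before they fit most class I molecules. At roughly 1.5 micromolar for 24 hours, there is reasonable opportunity for this, although some epitopes may be produced inefficiently. That risks missed responses and would weaken a claim about negative pools, whereas our claim concerns only positive ones. A day is also too short for meaningful priming of naive cells, and we are not claiming a minimal sequence or a restricting allele.

I am fairly confident that the conclusion follows, and I would go ahead as planned. If a pool responds on both bleeds and loses its spots with CD8 depletion, with the controls behaving, the risk that it lacks a CD8 epitope for that donor is small.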